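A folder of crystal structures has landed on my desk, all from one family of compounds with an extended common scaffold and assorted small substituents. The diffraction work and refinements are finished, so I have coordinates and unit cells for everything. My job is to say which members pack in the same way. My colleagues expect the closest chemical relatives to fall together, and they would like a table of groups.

What would justify putting two entries together? Their entire packing has to agree, so I need to know how much of each crystal a match covers. Chemical resemblance cannot tell me that.

I'll start with XPac at default tolerances, using the scaffold atoms that correspond across the series. It finds shared periodic arrangements, called constructs. The catch is that a set of alternate molecules can repeat in three dimensions by itself, so a 3-D construct might cover just half the crystal. I have to open each one and see whether anything was skipped. A small dissimilarity index describes the matched part alone, and even solvent-free crystals can behave this way.

Mercury's Crystal Packing Similarity comes next, since a finite cluster will expose neighbours that don't fit. It has its own blind spot, however. With an extended scaffold, the standard 15 molecules may never leave one double layer, and different stackings would look identical. I'll set at least 20, going to 30 for very long or flat molecules if the computer copes. Molecular differences must be allowed, and my starting tolerances will be 20% for distances and 20° for angles.

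Then I'll check by eye that each cluster really does get beyond a double layer, expanding it when needed. Borderline failures will help me judge the tolerances. Every RMSD gets its matched count written beside it, because unmatched molecules contribute nothing to that deviation. I'll also line up the cells in one setting and chase down any axis doubling.

A pair earns the word "isostructural" when the construct takes in all molecules and the expanded overlay is complete. Its entry will give the index, count, RMSD, atoms and tolerances. XPac alone supports only "shared 3-D construct". Conflicting results get a description of the common portion and the differing remainder.

Finally, I mustn't chain partial matches, since the layer common to A and B needn't be the one common to B and C. I don't know how frequent these misleading matches are, so I'll find out for this series by looking.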